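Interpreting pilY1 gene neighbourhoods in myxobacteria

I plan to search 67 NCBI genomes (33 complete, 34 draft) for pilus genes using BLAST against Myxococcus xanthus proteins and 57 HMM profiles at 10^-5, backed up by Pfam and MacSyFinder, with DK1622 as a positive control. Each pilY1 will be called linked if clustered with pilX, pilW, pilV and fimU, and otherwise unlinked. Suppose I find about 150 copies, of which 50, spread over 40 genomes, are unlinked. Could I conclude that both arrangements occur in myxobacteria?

Let's start with what an unlinked call records: we found a pilY1 hit and did not find the four partner genes beside it. That could reflect a real arrangement, but we would also get it if a contig ended between pilY1 and its neighbours.

So imagine that every copy is really linked and assembly breaks explain all the exceptions. Unlinked calls would then be confined to draft genomes. We have only 34 drafts, yet the unlinked copies occur in 40 genomes, so at least six complete genomes must carry one. Fragmentation could inflate our count of 50, but even in the worst case it cannot account for the whole category.

Could the searches themselves create that category? Minor pilins are short and divergent, so we could miss a neighbour, while a protein sharing only an accessory domain could pass as PilY1. Combining BLAST, HMM profiles, Pfam and MacSyFinder reduces both errors, and recovering about 100 linked copies shows that we recognise the partners well beyond DK1622. Some individual calls may be wrong, but overturning the conclusion would require essentially every unlinked example in the complete genomes to be wrong, which is unlikely. When we draw those loci, we can show the PilY1 domain and the flanking genes, which will also distinguish solitary copies from partial clusters, since our definition includes both.

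Yes, then, we can conclude that both arrangements occur in myxobacteria, with the complete genomes providing the clearest examples. Before quoting one third as the unlinked fraction, we should mark copies near contig ends as unresolved and give the counts for complete and draft genomes separately. That may move the proportion, but the existence of both arrangements should stand.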